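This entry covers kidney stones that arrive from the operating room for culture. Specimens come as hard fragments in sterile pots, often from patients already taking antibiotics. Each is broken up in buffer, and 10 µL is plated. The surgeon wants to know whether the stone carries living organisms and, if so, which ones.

1. Put the fragment in a reinforced tube with metal beads and 1 mL of sterile buffer. Quick hand grinding probably leaves organisms trapped and can miss lightly colonized stones.
2. Bead-beat once for 15 seconds at about 8,000 rpm. A short run appears to release more cells than it kills. Evidence is limited, so confirm this on mass-matched portions.
3. Identify even single colonies, checking against a blank. Each represents 100 colony-forming units per mL, and true positives can sit at that limit, where slightly poorer release means no growth.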